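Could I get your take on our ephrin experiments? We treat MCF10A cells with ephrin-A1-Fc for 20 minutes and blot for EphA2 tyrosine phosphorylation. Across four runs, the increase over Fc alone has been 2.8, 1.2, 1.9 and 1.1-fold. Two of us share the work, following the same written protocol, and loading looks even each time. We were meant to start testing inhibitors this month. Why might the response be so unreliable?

My best bet is inconsistent clustering of the ephrin-A1-Fc. Its potency depends on how it is cross-linked with anti-Fc, and two people can follow the same protocol while making quite different complexes. If you precluster, fix the ratio, concentration, time and temperature. A reasonable start is 2:1 ligand to antibody by mass for 30 minutes at room temperature, then dilution to 1 µg/mL ligand, with Fc treated identically. If you don't, compare clustered and unclustered ligand. Use single-use aliquots either way.

Next comes the state of the cells. Dense MCF10A cultures activate EphA2 through their own ephrins, raising the baseline, while EGF and time since feeding affect receptor levels. Seed by count, stimulate at about 70% confluence, and use the same starvation, say four hours without serum or EGF.

Harvesting could also contribute. By 20 minutes EphA2 is being internalised and can begin to degrade, so 5 to 10 minutes may be steadier. Lyse on ice with fresh 1 mM activated orthovanadate, and normalise to total EphA2, since even loading won't reveal receptor loss.

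Start with the four blots you have. Check whether the weak runs share an operator or aliquot, and whether the Fc lane looks high or the treated lane low. A high baseline suggests density, while a weak treated lane suggests ligand or harvesting. If the Fc band is barely visible, background subtraction alone can swing the ratio.

Then, on one day with cells seeded together, each prepare ligand and each test both preparations alongside Fc controls, in duplicate on one gel. A difference that follows the preparation points to clustering, and one that follows the person points to handling. If everything agrees, suspect variation between cultures.

I'd hold the inhibitors until three consecutive runs give roughly threefold or better, which could still be this month. If the response stays small, try a new ligand lot and a phospho-EphA2 ELISA, which also suits inhibitor dose curves.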